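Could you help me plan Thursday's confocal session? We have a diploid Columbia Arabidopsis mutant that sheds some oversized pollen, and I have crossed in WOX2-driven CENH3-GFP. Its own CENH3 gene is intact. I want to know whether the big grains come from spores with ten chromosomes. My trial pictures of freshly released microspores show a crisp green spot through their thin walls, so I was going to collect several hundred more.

Spend the session on late uninucleate microspores instead. Your crisp spot is probably autofluorescence, which even nontransgenic spores show until the mid-uninucleate stage. WOX2-driven labeling appears only at the late uninucleate stage, so freshly released spores could show one spot whether they hold five chromosomes or ten.

Begin with successive buds from a normal diploid reporter plant and a nontransgenic plant, keeping the settings identical. Find where the control spot is gone and nuclear reporter dots are distinct. Please do this yourself, because other groups have had uneven results.

At that stage, pick enlarged, vacuolate spores with one decondensed nucleus. Skip cells with mitotic doublets and older pollen, whose labeling is diffuse or crowded. Take stacks through entire nuclei, aiming for three replicates of at least 100 spores per genotype, and flag unusually bright dots as possible mergers.

Then compare the distributions. Normal spores should mostly show five dots, sometimes four. A second cluster at ten or just below in your mutant would point to unreduced spores.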